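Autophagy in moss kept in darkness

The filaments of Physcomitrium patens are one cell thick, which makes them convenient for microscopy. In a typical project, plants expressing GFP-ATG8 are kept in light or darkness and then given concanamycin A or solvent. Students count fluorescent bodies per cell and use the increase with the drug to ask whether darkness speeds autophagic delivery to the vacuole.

That increase measures flux only while it depends on autophagy. Concanamycin also disrupts other membrane traffic, and green, living filaments offer no assurance that every new spot is autophagic. Times borrowed from other species are unproven, so a pilot is necessary.

Grow wild type beside an atg5 knockout bearing the identical reporter. Under both lighting regimes, follow Δ, the mean count with drug less the mean with solvent, over time. Monitor vacuolar acidity and survival, since the mutant copes poorly with darkness.

Each strain supplies one boundary. Wild type sets the minimum, when acidification is impaired and Δ becomes repeatably positive. The knockout sets the maximum, when its Δ departs from zero, whatever its starting count. Saturation or injury brings that boundary forward.

Adopt one exposure between the boundaries for both regimes, accepting a partial block. Retest it to ensure that the confidence interval for knockout Δ excludes a consequential effect. If the boundaries leave no room, change the concentration or blocker. Genuine autophagy triggered by the drug itself escapes this check.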